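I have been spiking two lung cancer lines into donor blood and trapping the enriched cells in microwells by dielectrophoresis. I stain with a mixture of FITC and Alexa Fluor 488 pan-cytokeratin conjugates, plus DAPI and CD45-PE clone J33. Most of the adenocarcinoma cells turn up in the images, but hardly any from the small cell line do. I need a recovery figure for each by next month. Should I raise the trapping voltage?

A cell enters your count only if it is both trapped and bright enough to score. Dielectrophoresis does pull small cells less strongly, but scarce cytokeratin alone can hide around 90% of a line from direct conjugates, even a broad mixture.

Leave the voltage for now. Count trapped cells before staining, using each line alone, then compare your mixture with this amplified stain on matched aliquots.

Fix, permeabilise and block Fc receptors. Give unlabelled AE1, AE3 and CK3-6H5 30 minutes, starting at 5 µg/mL, and wash three times. Add 10 µg/mL Alexa Fluor 488 anti-mouse IgG1 with DAPI and CD45-PE for 20 minutes, then wash three more times. Each primary now carries several fluorescent antibodies. Swap J33 for the IgG2a clone 5B1, since J33 is IgG1 and would attract the secondary to leukocytes.

Choose thresholds from the dimmer line, unspiked blood and a no-primary control. Report 100 × detected / spiked for replicates of about 10, 100 and 1,000 cells, checking linearity. Revisit trapping if cells are already missing before staining.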